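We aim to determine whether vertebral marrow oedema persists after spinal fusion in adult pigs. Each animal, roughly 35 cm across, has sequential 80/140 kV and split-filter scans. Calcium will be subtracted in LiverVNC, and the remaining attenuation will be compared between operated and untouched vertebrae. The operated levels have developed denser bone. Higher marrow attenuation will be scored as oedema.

The oedema comparison will proceed only after calcium removal is verified. At this girth, LiverVNC's default iodine size correction misses about a fifth of the calcium in sequential scans. The leftover brightness grows with bone density, so operated levels could appear oedematous through mineral alone. In split-filter scans, the same correction can pin values at either extreme.

We will first image a calcium series at pig size and at a smaller size, obtaining each ratio as the slope of low-energy against high-energy HU. Girth can push this ratio upward in sequential mode and downward in split-filter mode, so neither trend will be assumed.

We will then deactivate the iodine beam-hardening correction, enter each mode's pig-sized slope, and use basis materials suited to the background. Subtracted inserts should match the calcium-free insert at every concentration. We will lower the ratio if residuals trend upward and raise it if they trend downward.

Only then will we calculate within-animal marrow differences. Phantom evidence may transfer imperfectly to living bone, and differences no larger than our remaining phantom error will be reported as inconclusive.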